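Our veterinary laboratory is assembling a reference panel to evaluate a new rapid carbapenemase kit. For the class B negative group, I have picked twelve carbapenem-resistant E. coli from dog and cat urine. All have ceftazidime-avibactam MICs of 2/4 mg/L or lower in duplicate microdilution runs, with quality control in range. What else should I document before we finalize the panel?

Document a direct test for NDM, VIM and IMP on all twelve, preferably PCR. Their MICs do not establish that they are negative. Class B enzymes depend on zinc, and standard broth can hold too little for some producers to appear resistant. Neither duplicates nor routine quality control expose this, so you could score a correct kit result as a false positive.

Remove any carrier from the negative group. Then compare its meropenem inactivation with and without 5 mM EDTA before assuming a zinc effect. If activity is absent, sequence the gene to look for damage.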